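**Long redox experiments**

Enzymologists tend to assume that an inhibitor changes a fluorescence trace only by slowing the enzyme. Indomethacin, however, also dims the NADPH being watched. With a slow enzyme, blanks can fade faster than reactions, and recalibration cannot rescue the rates. Measuring product by mass spectrometry avoids the problem.

Neurophysiologists meet something similar when they empty a neuron's vesicle pool twice with sucrose to measure refilling. Sucrose can worsen electrical access to the cell, which should shrink the second response, so they test access before each pulse. The mechanisms differ, but both treatments interfere with detection.

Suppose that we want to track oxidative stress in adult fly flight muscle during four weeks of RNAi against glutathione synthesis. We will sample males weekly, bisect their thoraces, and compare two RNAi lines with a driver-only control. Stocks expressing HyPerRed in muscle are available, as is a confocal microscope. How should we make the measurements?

Here the detector would live inside the treated tissue, where any harm to it would pass for a change in peroxide. RNAi stands in for indomethacin or sucrose, and HyPerRed for the optical or electrical signal. Worsening stress could thus resemble recovery.

In fly neurons, chronic redox disruption can extinguish encoded sensors, beyond the fading due to age. The evidence is slight and the cause unproven, so in muscle this is a suspicion to test. Borrow both remedies, by checking the detector repeatedly and bypassing it.

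1. Pilot every genotype from day five, with sensorless muscle as background.
2. At each age, try 600 µM peroxide and then 10 mM pyruvate, adapting these doses from permeabilized larval tissue. A working sensor should brighten and then dim.
3. Compare only ages at which all groups pass. List dark samples as unmeasurable, by genotype.
4. At late ages, stain fixed muscle for the damage marker 4-hydroxynonenal, against a reference stain validated for muscle.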